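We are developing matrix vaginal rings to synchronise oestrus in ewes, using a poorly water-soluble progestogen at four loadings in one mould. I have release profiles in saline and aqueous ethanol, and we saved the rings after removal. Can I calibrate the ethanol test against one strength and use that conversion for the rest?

Calibrate each strength separately. A small volume of vaginal fluid can apparently saturate despite continual absorption, so delivery may plateau while ethanol release keeps climbing with loading. Overlapping saline curves are your warning.

Assay the removed rings and calculate release as initial minus residual drug. For each loading, divide the fitted ethanol rate constants by (1 + γ), keeping the amounts fixed, and choose γ to match mean release at removal. Interpolate only. The evidence is limited and comes from women, so check whether your higher loadings actually lose equal masses in ewes.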